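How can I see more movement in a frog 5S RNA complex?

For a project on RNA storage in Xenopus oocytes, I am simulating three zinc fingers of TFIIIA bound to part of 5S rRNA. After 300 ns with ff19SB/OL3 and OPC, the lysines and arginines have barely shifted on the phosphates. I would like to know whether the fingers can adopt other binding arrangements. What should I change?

Most people would first soften those salt bridges with a cheap polarizable water such as O3P. You might well get movement, but with ff19SB/OL3 it can come from the protein losing its structure within hundreds of nanoseconds. Linkers, ends and zinc sites are especially exposed.

Keep fixed-charge water and tether each zinc to its ligands. Set up a second copy using ff14SB/OL3, SPC/E and the corresponding ions, expecting a somewhat tighter interface. Take about four replicas of each to 500 ns, then extend them or add enhanced sampling.

Your quiet start does not certify OPC. Over microseconds it can strip away protein-RNA contacts and undo intricate RNA folds, so chart interface and tertiary contacts for the duration of both sets. How often this happens is poorly known, which makes the SPC/E comparison valuable.

When a new arrangement appears, check protein RMSD apart from RNA RMSD, measure the zinc distances and watch the trajectory. Count it as a candidate only if the fingers remain folded, and be wary if it appears solely in OPC.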